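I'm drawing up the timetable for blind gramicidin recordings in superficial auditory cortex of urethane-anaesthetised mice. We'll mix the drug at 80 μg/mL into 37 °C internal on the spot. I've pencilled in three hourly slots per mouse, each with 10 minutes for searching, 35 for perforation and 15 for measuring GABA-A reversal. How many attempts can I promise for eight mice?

Your total depends on reserving the same long interval for every attempt. When the outcome is evident near the start of such an interval, the remainder is idle time, and the timetable understates what can be done.

Here the outcome is usually evident by 10 minutes after sealing. Usable patches have opened by then, while those above 100 MΩ reportedly never will. This is an empirical rule with thin evidence and no established explanation. Your slots allow 24 attempts, but include 25 needless minutes apiece.

Drop the hourly slots. Measure as soon as series resistance settles under 100 MΩ, and change pipettes if it hasn't crossed that line at 10 minutes. On your other timings, a success then takes about 35 minutes and a failure 20. That makes five to nine attempts per mouse, so plan on about 40.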